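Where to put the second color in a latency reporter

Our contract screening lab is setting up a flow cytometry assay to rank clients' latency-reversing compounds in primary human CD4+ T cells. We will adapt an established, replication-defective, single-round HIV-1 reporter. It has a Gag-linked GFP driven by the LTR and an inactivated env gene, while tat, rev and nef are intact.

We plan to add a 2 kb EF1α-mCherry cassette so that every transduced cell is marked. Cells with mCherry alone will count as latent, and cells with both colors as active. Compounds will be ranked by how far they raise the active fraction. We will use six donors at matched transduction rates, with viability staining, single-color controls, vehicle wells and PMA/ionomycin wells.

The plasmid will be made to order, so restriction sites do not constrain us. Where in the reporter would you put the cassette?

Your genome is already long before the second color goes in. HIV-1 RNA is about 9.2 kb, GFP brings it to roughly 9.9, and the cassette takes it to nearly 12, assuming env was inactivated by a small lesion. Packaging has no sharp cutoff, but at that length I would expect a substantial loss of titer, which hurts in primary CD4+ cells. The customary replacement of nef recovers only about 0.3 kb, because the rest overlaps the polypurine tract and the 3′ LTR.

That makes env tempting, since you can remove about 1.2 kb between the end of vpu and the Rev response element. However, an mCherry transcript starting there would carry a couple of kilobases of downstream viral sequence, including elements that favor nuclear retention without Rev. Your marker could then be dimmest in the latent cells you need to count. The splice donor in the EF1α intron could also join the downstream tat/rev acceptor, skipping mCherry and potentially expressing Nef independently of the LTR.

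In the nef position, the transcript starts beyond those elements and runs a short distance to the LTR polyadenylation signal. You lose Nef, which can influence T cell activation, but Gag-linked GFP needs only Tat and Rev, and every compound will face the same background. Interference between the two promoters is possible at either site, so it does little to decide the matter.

But would both positions leave the supply of Tat and Rev intact? The dead env sequence lies in the intron between their coding exons. A promoter and extra splice sites there could disturb those messages even with every exon preserved. Less Tat would weaken LTR transcription, and less Rev would limit export of the RNA encoding GFP. Cells would then score as latent because of the construct, and useful compounds could look weak in all six donors. Results differ between labs, so I treat this as a risk to check, but it matters more to your ranking than titer does.

I would put the cassette in place of the start of nef, facing forward, downstream of the second tat and rev coding exons and before the polypurine tract. Length can be handled separately by trimming dead env. Before screening, transfect the new reporter alongside its parent and compare spliced tat and rev RNA, normalized to gag, since the downstream position may not be neutral either.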